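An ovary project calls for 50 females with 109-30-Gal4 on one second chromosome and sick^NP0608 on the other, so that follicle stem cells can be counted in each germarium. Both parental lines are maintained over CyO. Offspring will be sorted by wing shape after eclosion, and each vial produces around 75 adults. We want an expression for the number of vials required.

Meiosis gives four equally frequent zygotes: driver/mutant, driver/CyO, mutant/CyO and CyO/CyO. We count only those reaching adulthood, so weight them by relative survival: v, 1, 1 and 0. The straight-winged fraction is therefore

f = v/(2 + v).

A vial of A adults contains Af/2 desired females, so N females require 2N/(Af) vials on average.

Everything depends on v. Assuming v = 1 gives one third and four vials. However, 109-30-Gal4 is an insertion in *sickie* (*sick*) that fails to complement lethal sick^NP0608. Both copies are mutant, so v and f are about zero, and the vial requirement grows without bound.

Rare escapers remain possible, which a pilot can check. The probability that n adults include none is (1 − f)^n, or (2/3)^n at full viability. Setting (1 − f)^n to 0.05 gives an upper limit of about 3/n.

Thus, identify a driver's host gene before choosing v. Here, replace the cross with driver-controlled *sick* RNAi, and compare against controls carrying the same driver.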